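A brain imager who sees activity climb with the value of a chosen option naturally assumes that it represents value. Yet people are also surer of valuable choices, and the same activity follows their confidence. Unless confidence is measured and allowed to compete in the analysis, value can be awarded both shares.

I mention this because leaving something out amounts to insisting that it is zero, and the other estimates pay for the insistence. Now, about your project.

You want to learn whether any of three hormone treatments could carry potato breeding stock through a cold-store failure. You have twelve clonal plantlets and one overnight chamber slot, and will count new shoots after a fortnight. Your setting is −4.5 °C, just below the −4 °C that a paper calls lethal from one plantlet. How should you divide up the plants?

It would be easy to regard the untreated outcome as known and spend nearly everything on hormones. Natural cold tolerance would then be your unmeasured confidence, and the hormone would receive its share. You might entrust the collection to a treatment that does nothing. As with confidence ratings, the missing information has to be collected during the experiment.

One dead plantlet doesn't establish lethality, and half your untreated plants could survive even the colder setting. A couple of treated survivors beside one dead control would therefore settle nothing. Choose your best hormone, and randomise six plantlets to it and six to a mock treatment. Only a huge effect will show: four survivors against none gives a one-sided p of 0.03. If you need to distinguish 90% from 50%, propagate about 26 per group first.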